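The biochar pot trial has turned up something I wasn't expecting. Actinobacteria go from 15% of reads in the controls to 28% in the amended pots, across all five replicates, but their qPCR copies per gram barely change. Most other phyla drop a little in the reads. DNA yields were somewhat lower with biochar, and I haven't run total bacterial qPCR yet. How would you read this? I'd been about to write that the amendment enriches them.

I'd hold off on "enriches". The likeliest reading is that Actinobacteria stayed level while other bacteria declined, leaving them a larger share of the reads. If their abundance is constant, going from 15% to 28% implies that total 16S copies fell to about 54% of the control. Your lower DNA yields point in the same direction.

That decline could be real, but it could also reflect recovery, because biochar adsorbs DNA. An even loss across taxa wouldn't change the percentages, so the composition of the recovered DNA has shifted. However, such a loss could hide a true rise in Actinobacteria, as could qPCR inhibition.

Run total bacterial qPCR on the same extracts next, with the Actinobacteria assay alongside, at your usual dilution and a further 1:10. A shift clearly below 3.3 cycles indicates inhibition, in which case use diluted or cleaned extracts. Meanwhile, divide each pot's Actinobacteria copies by its read fraction to predict the total. If measured totals roughly halve, the two methods agree. If they stay level, check whether your group primers cover the genera that increased in the reads.

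To test recovery, spike control and amended soils before extraction with equal amounts of a foreign DNA or organism, then measure it by qPCR. Similar recovery supports a real decline in other bacteria. If recovery is lower with biochar, correct for it, or re-extract both treatments with a phosphate-containing buffer and a second extraction of the pellet. PLFA analysis is a useful fallback that avoids DNA altogether. Express everything per gram of dry soil, allowing for the biochar's mass, since it both dilutes the soil and changes water retention.

For now, you could write: "Biochar increased the relative abundance of Actinobacteria from 15% to 28%, with little change in their measured gene copies per gram."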